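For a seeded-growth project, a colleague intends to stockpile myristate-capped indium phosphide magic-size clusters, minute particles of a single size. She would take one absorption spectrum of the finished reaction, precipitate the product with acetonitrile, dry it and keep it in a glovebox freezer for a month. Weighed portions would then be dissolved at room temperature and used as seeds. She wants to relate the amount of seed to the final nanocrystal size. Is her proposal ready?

The proposal assumes that the stored solid is still the material in her first spectrum. That assumption sometimes fails for oleate-capped cadmium sulfide clusters, where purification with isopropanol and toluene produces ordinary quantum dots. Those clusters also switch between two structures with temperature alone, shifting their peak by about 10 nm. Results for them differ among laboratories, and it is not established that her material and solvent do the same. If they do, a weighed portion would contain a different number or kind of seeds than she thinks. I would add these steps.

1. Keep the full spectrum of the reaction mixture, noting peak position, width and the baseline at longer wavelengths. Her own spectrum is the reference, since cadmium sulfide wavelengths do not apply.

2. Purify a small portion, dry it quickly under vacuum, redisperse a little without exposure to air, and scan immediately. A delay would confuse changes in solution with changes during isolation.

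3. Scale the two spectra to equal height and overlay them. New broad absorption at longer wavelengths would suggest dots, while a displaced cluster peak would suggest a different structure. If they match, she should keep her purification and repeat this comparison for each batch.

4. If dots appear, first try faster drying or another aprotic precipitating solvent, then scan again. A different coating is a further possibility. Phenylacetic acid gives cadmium sulfide cluster powders without notable dots, but she would have to test its value here.

5. Hold some powder for the planned month in the freezer and the planned handling time at room temperature, then scan on redispersion. If the spectrum changes, try shorter storage or another temperature, exclude moisture and alcohol, and retest.

6. Scan the seed solution on each day of use, including what remains after the last addition.

She should build her size calibration only from runs whose seeds match the original spectrum.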